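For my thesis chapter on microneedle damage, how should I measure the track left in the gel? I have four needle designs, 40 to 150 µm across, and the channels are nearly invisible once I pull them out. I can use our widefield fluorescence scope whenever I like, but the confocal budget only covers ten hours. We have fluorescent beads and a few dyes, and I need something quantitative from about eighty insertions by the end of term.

Coat the needles with fluorescent beads and measure the deposited tracks on widefield. Beads around 1 µm stay put in agarose, whereas free water-soluble dye spreads within minutes.

- Dip and dry each needle identically, and insert near the wall of a flat chamber so you can image from the side.
- Fix speed, depth and exposure, and spread twenty insertions per design across several gels.
- Classify tracks before averaging, since blunt or thick tips can open branched conical cracks in agarose instead of straight ones. Geometry is an uncertain guide, so film each design with DiI (2 mg/mL in ethanol), which stains cracks, and check that beads capture any branches.
- In Fiji, measure track length and full width at half maximum at three depths. Avoid total brightness, which depends on loading.
- Spend about six confocal hours validating cross sections on three tracks per design, keeping four spare.

Pilot the thinnest needle first. If beads wipe off at entry, insert through a drop of bead suspension. Report the result as residual track width, since channels partly close.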